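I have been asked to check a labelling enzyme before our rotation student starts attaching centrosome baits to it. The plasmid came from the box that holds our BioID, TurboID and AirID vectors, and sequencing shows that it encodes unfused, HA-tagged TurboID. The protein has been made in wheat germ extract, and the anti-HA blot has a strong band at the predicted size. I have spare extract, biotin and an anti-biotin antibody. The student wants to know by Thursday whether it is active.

The usual first move is to add biotin and look for a biotinylated band at the enzyme's own size. Is there any reason to avoid that here? It would mislead me with unfused AirID, which can be active without detectably labelling itself and needs testing on an AviTag substrate or, as a bait fusion, on a known partner. But this clone is TurboID, which labels itself readily, so the simple check is sound. I will incubate with biotin for an hour, blot beside a no-template reaction, and take a new band matching the HA signal as evidence of activity.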